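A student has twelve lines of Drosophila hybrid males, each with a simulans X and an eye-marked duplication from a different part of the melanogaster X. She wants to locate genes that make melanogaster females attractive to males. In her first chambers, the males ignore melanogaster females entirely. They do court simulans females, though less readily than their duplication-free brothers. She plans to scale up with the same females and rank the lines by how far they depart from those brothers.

**1. Would continued zeros show that the segments have no effect?**

They would not. Melanogaster females probably present several deterrents, so a male whose response to one has changed may still reject them because of the others.

**2. Which females should she offer?**

She should divide each line equally between simulans females and F1 hybrid females, which carry 7,11-heptacosadiene but are less strongly rejected. A pilot should show that F1 females are courted sometimes yet disfavored, and that hybrids with the whole melanogaster X prefer them. The design has limited evidence behind it, so she should verify hits using simulans females perfumed with that pheromone or solvent alone.

**3. What comparison identifies a hit?**

Within each line, she should take the share courting F1 females minus the share courting simulans females, looking for positive values that survive Fisher's exact test with Holm correction. The other lines supply the reference. The brothers would mislead her, because carriers court much less overall, possibly owing to the marker or the duplication itself.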